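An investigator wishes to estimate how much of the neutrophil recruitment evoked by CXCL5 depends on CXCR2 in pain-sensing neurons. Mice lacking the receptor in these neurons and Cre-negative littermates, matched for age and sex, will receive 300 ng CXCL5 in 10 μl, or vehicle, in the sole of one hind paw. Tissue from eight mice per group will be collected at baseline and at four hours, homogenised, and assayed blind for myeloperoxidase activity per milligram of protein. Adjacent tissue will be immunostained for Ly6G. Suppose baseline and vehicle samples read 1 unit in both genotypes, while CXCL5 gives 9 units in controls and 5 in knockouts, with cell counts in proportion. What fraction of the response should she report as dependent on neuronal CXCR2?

Besides delivering chemokine, the needle and fluid injure the paw and stimulate nociceptors, which could recruit neutrophils by themselves. Your vehicle samples match baseline in both genotypes, so that contribution is negligible.

Some CXCL5 could also enter the blood and weaken the gradient. To explain your result, leakage would have to differ enough to halve recruitment despite identical doses, volumes and sites in littermates. Nothing suggests that, and neutrophil CXCR2 and red-cell chemokine scavenging should be intact. Any vascular difference caused by losing neuronal signalling would itself be part of the dependence you are measuring.

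Homogenisation releases haem proteins and other peroxidases, while oedema adds protein to the denominator. Either could distort myeloperoxidase per milligram, but the proportional Ly6G counts argue against a meaningful effect.

Subtracting background gives an evoked response of 8 units in controls and 4 in knockouts, so the dependent fraction is (8 − 4)/8. You should report that about 50% of CXCL5-evoked neutrophil recruitment depends on neuronal CXCR2, at this dose and at four hours.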